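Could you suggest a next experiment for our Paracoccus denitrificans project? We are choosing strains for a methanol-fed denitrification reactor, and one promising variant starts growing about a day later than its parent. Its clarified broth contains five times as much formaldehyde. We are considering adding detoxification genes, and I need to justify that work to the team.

First find out whether the cells hold excess formaldehyde, because leaky but viable cells could produce the same broth. Start both strains near OD600 0.2. Every two to three hours, count colonies, pellet 5 mL, remove all liquid, bead-beat in a recorded buffer volume and assay with Purpald. Internal concentration is lysate concentration × buffer volume ÷ total cell volume. A pool above the parent's, with declining counts, would support your plan, while normal values would weaken it. This reasoning comes from a few Methylobacterium mutants, so verify lysis and spike recovery in Paracoccus.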